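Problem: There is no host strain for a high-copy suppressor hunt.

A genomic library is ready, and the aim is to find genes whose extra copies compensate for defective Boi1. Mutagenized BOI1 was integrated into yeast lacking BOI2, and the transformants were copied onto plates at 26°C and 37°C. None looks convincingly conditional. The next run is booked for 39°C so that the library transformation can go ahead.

Likely cause: Both the temperature and the construct may be hiding useful alleles. Full-length boi1 mutants can stop growing at 35°C and grow again at 37°C, so 39°C is no dependable remedy. A heat-induced rise in PI(4,5)P2 may assist the impaired PH domain, although this is unproven. Such alleles have come from centromeric plasmids, whereas integration has failed, perhaps because expression is slightly lower.

Remedy:
1. Delete both chromosomal genes under cover of a wild-type URA3 plasmid. Introduce mutagenized BOI1 on a centromeric vector, then counterselect on 5-FOA at 26°C.
2. Score replicas after two days at 26°C, 35°C and 37°C. Keep colonies that grow at 26°C but fail at 35°C, whatever happens at 37°C.
3. Rebuild each mutation on that vector and verify its profile by serial dilution, since the pattern is known from only one strain background.
4. Select library transformants at the verified temperature, normally 35°C, with a thermometer on the shelf.

Check: Empty-vector transformants must fail alongside the selection, because upward drift can imitate suppression. High-copy CDC42 is a candidate positive control.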